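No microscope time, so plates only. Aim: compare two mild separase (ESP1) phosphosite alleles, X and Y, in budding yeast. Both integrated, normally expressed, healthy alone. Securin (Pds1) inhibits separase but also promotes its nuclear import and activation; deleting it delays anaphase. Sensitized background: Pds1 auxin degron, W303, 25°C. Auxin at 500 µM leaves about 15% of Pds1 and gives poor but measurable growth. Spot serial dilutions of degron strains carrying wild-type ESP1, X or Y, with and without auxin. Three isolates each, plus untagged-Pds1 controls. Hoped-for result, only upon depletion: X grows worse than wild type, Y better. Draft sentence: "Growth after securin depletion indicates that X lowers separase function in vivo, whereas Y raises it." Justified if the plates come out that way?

A spot registers survival and division over many generations. To turn that into a direction for separase function, I need to know why the depleted cells grow poorly.

First I'll check whether the differences would be real. Three isolates guard against stray suppressors, untagged Pds1 covers auxin toxicity, and the plates without auxin cover the tag. Expression is normal, and poor but measurable growth leaves room to move either way. I'd believe the genetic interactions.

But removing securin does two opposing things. It reduces separase import and activation, so the cells could be short of nuclear activity. In that case a weaker allele grows worse and a stronger one rescues, as drafted. It also releases inhibition, so the cells could be suffering from separase acting at the wrong time. In that case a stronger allele grows worse and a weaker one rescues. The plates look identical, with X and Y swapped in meaning.

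Does the anaphase delay in the deletion settle it? It shows that securin's positive role matters for timing when there is none left. It doesn't show what limits growth with 15% remaining. That residue might deliver enough separase while failing to restrain it, and a delay may cost a colony little while mistimed cleavage kills cells. Having X and Y move in opposite directions doesn't help either, since both explanations predict that.

I therefore need a change of known direction in this same background, and plates can supply it. I'd spot the wild-type ESP1 degron strain with one extra copy of ESP1 under its own promoter, beside an empty-vector control, with and without auxin. Rescue would suggest that separase is limiting and support the draft. Worse growth only on auxin would favour the reverse assignment. No change would leave the direction open.

The sentence isn't justified by the planned plates alone. I'll add the extra-copy comparison, and until it gives a direction, the most I'd write is, "X enhances and Y suppresses the growth defect caused by securin depletion."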